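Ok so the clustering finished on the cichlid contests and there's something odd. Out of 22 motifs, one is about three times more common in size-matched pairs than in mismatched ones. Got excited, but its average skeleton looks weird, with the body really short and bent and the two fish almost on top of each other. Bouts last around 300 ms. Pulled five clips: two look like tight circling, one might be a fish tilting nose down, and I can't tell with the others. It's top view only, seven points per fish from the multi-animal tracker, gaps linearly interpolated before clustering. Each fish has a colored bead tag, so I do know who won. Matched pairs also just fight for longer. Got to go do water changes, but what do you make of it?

My bet is a tracking artifact during real close fighting. When fish overlap, points swap or vanish, and interpolating through turns shortens the skeleton.

- Compare raw and interpolated points on 30 clips. If gaps or swaps dominate, fill only two or three frames, exclude longer gaps and recluster. Use the beads to check identities.
- If tracking is clean, circling should show steady rotation, while tilting shortens the body with little turning. Averaging left and right bends can also distort the skeleton. Confirming tilt needs a side view.
- Recalculate the rate per minute of close contact, one value per pair, since longer fights alone could explain the threefold difference.

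If you lose too much contact data, try single-animal DeepLabCut with points named by bead (red_snout, blue_snout). It predicts every point, so check for misplaced ones. If overlaps prove untrackable, score circling by hand in BORIS. Matched pairs may really circle more.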